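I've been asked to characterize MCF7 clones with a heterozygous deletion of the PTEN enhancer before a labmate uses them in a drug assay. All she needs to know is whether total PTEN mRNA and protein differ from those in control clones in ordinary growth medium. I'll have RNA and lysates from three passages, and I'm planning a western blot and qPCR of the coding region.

Does this enhancer call for anything extra? It would if I were deciding whether it is active. With its own promoter in MCF7, it can raise output from a weak proximal polyadenylation site without raising an SV40 reporter's. For that question I'd compare both endings and examine endogenous isoforms at rest and after acid treatment.

But she only needs total amounts, and my two assays measure those directly. Reporters and isoform ratios wouldn't change her answer.

I'll harvest deletion and control clones at matched density, DNase-treat the RNA, and amplify a region shared by all PTEN isoforms, with primers that avoid the PTENP1 pseudogene. After normalizing to stable reference genes, I'll express each clone relative to the controls. For the western, I'll load equal protein, stay in the linear range and normalize to a total protein stain.

I expect little difference at rest. If that's what I find, I'll write that total PTEN is unchanged in growth medium, without calling the enhancer inactive. I'm going ahead with the blot and qPCR as planned.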